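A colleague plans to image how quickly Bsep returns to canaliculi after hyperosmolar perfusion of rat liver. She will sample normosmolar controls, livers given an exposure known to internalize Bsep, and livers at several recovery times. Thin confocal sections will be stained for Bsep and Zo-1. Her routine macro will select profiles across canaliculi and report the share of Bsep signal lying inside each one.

That share could obscure the recovery. After duct ligation, it discriminates much less well than junctional Bsep over cytoplasmic Bsep, though an osmotic trigger needs its own check.

She should keep each image's best 20–30 profiles by Zo-1 symmetry and valley depth. Omitting the center, she should first try Bsep on both Zo-1 peaks (0.5 µm each) divided by the summed near (0.5 µm) and deep (1 µm) cytoplasmic windows, alongside center/cytoplasm and variance. She should time recovery with whichever best separates exposed livers from controls while the controls agree.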